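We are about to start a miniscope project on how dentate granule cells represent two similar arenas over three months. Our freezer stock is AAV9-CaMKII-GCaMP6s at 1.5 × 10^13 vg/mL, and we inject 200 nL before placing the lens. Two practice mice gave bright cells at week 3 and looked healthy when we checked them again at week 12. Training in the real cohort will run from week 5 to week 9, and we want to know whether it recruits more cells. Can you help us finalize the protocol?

Your checks at weeks 3 and 12 fall on either side of the period that matters. Strongly expressed GCaMP6s makes granule cells more excitable and can cause generalized seizures, which tend to cluster at weeks 6–8 and then mostly subside. Your practice mice could have been epileptic in between, and the extra active cells would look just like recruitment by training. Here is my plan.

First, replace the stock with GCaMP6f, which rarely causes seizures when delivered this way. This is the most important change, and it is worth the small events you will lose. Switching to jGCaMP8s may make matters worse, and switching to a synapsin promoter does not guarantee safety.

Second, run a dilution series for the whole three months with lenses fitted, since implants may bring onset forward to weeks 2–4. Keep the lowest dose that yields usable cells. If you must have GCaMP6s, this pilot is essential. A dilution of about fiftyfold should remove most of the risk, but you will have to find out whether you can still image.

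Third, give the pilot mice and GFP controls 24–48 hours of EEG, EMG and video every week. Calculate 19–23 Hz power in 5-second windows advanced by 2 seconds, flag excursions above 2–3 standard deviations, and inspect each one.

Fourth, search the population fluorescence for huge events that build slowly, rise abruptly, hold a long plateau and decline. Finding none does not replace EEG, because short arena sessions can miss seizures.

Finally, report any affected mice and analyze them separately. Test recruitment against untrained mice imaged at the same time after injection.

The evidence behind this advice is limited, and the effects on learning itself are untested. GCaMP6f is not proven harmless, so let your own pilot recordings confirm the choice.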